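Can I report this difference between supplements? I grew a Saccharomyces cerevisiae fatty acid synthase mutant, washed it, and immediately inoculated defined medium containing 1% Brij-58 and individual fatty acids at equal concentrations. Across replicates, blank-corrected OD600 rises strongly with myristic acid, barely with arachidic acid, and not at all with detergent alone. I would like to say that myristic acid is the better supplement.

Yes, that reading is sound. Brij-58 would be a concern with lipid-starved Malassezia furfur or M. pachydermatis, which fail to grow in it even when given oleic or palmitic acid. Those species need a change to 1% Tergitol NP-40.

Your organism is a Saccharomyces synthase mutant, for which Brij-58 works. The myristic acid cultures confirm that it permits growth, and your detergent control shows no background feeding. Keep the medium, plot the replicate means with their spread, and report that myristic acid supports better growth at the concentration you used.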